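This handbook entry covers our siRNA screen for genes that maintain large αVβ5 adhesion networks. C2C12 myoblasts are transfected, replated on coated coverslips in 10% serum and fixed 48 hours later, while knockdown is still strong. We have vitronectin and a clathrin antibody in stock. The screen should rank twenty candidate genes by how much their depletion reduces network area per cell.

The usual approach, plating on vitronectin and outlining clathrin, leaves controls with little network to lose, because large networks take about ten days there.

1. Plate on thin, neutralized, polymerized collagen I, because these fibrils give networks within one to three days.
2. Pilot both coatings with control cells, because the speed advantage rests on representative images.
3. Outline interconnected structures containing both αV and stonin1, because integrin alone also marks focal adhesions.
4. Rank genes by that area and report clathrin separately, because most of a network lacks clathrin.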